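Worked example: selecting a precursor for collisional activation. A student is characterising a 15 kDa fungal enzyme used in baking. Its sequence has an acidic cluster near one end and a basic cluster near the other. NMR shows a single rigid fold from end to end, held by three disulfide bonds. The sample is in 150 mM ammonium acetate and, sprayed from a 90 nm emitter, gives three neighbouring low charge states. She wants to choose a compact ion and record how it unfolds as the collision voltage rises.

The student can keep her buffer and follow ordinary native mass spectrometry practice.

Ionic strength works against compact ions when a disordered chain is held together by attraction between oppositely charged regions. Dissolved ions, including ammonium and acetate, screen that attraction, and the chain sprays in more extended, more highly charged forms. Such samples call for about 20 mM ammonium acetate without NaCl. This enzyme, however, is rigidly folded throughout. Its packed core and disulfides set its shape, so the charge clusters give no reason to dilute the buffer.

1. Spray the enzyme at a few micromolar in the existing 150 mM ammonium acetate. This is a usual concentration for folded proteins, and the volatile buffer gives clean peaks.

2. Confirm the intact mass, and check that the selected peaks belong to the monomer.

3. Set the source and transfer voltages as low as good transmission permits. Accidental heating could unfold the ion before the experiment starts. Keep these settings and the emitter size constant.

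4. Record mobility for all three charge states, and convert to collision cross sections using a calibration appropriate to the instrument. For an overall distribution, normalise each to unit area, weight it by its share of spectral intensity, and sum.

5. Isolate an intense, low-charge ion with a narrow, compact mobility peak. Low charge limits repulsion within the ion, while the mobility measurement confirms its starting shape.

6. Raise the collision voltage in equal increments, such as 5 V, recording mobility at each setting until unfolding levels off or fragmentation begins.

7. Normalise each trace, plot cross section against voltage, and locate the transition midpoints. Repeat with fresh emitters to estimate their variability.

The disulfides will limit how far the ion can extend. The transitions describe gas-phase stability, so comparisons with other batches should use the same charge state, buffer and instrument settings.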